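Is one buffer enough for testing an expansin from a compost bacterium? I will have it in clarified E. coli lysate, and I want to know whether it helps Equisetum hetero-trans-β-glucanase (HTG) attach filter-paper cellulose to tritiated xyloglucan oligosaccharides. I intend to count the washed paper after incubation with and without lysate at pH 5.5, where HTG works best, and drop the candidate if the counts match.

Matching counts could make you reject a working expansin. With Bacillus subtilis EXLX1 lysate, stimulation of this reaction is strongest at pH 4.5, moderate at 6–6.8, and slight or absent at 5.5. Your protein may differ, so compare expansin lysate, matched empty-vector lysate and buffer at pH 4.5, 5.5 and 6, in triplicate. Put bovine serum albumin in every tube to control for general protein effects, and subtract inactive-HTG blanks. The empty-vector sample keeps you from crediting lysate effects to expansin. Use the pH where your candidate most clearly beats that control.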